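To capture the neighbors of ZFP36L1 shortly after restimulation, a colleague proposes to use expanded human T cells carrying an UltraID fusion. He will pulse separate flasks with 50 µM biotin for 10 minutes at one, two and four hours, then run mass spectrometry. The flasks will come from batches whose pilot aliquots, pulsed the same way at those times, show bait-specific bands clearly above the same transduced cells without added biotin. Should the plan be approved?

Yes. Expanded primary human T cells ordinarily deserve a second look, because the short pulse that labels FLYRD18 cells generally gives no clear signal in them. Without other information, the starting point would be 500 µM biotin for 16 hours. But his batches are ones that label clearly with the short pulse, judged against the right control. The difficulty is absent from the cells he will use, and overnight labeling would merge the very stages he wants to distinguish. Even windows of 2 to 3 hours would blur them.

He can carry out the work in the ordinary way.

1. Confirm expression of the bait fusion in the cultures going into the experiment. Prepare UltraID-GFP cells from the same donors, as this control gives more specific bands than free UltraID.
2. Keep the medium and culture conditions the same as for the pilot aliquots, so that the pilot remains a fair guide.
3. Set up separate bait and GFP flasks for each time point. Add transduced flasks that will receive solvent only, since biotin already in the medium may produce some background.
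4. Restimulate the cells, keeping the timing identical between each bait flask and its controls.
5. At each chosen time, add 50 µM biotin for 10 minutes at 37°C. If the stock is in DMSO, give the solvent-only flasks the same amount.
6. Promptly chill, wash and lyse the cells. Save a little lysate for a streptavidin blot, and enrich the remainder on streptavidin beads.
7. Identify the captured proteins, and compare the bait with its GFP and solvent-only controls at each time before interpreting changes across the series.

There is no reason to spend more donor cells on a search for higher doses or longer incubations. Approve the plan with 50 µM biotin for 10 minutes.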